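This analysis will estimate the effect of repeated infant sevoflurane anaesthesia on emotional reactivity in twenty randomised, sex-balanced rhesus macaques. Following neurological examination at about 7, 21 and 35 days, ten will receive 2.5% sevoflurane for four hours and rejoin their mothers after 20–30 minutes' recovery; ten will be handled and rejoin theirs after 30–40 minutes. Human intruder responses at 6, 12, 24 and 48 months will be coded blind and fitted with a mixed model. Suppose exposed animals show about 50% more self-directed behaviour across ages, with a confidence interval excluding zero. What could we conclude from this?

Randomisation allows a group difference to be attributed to the assigned treatment, while sex balance and blind coding guard against differences in group composition and scoring. The mixed model will account for repeated observations of each animal, so the interval will reflect twenty independent subjects.

Maternal separation needs consideration because it can itself alter emotional development, and exposed infants will be away for about four and a half hours, against 30–40 minutes for controls. For separation distress to explain the result, however, exposed infants would have to experience appreciably more of it. They will be unconscious for four of those hours, and their 20–30 minutes of recovery is similar to, or slightly shorter than, the time controls spend awake and apart. Both groups also share the removal, neurological examination and reunion on all three occasions. The separation that the infants experience is therefore well matched and is an unlikely source of the increase.

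Self-directed behaviour during the human intruder test will be read as an anxiety-related response. An interval excluding zero supports an increase, and its width will show how precisely ten animals per group establish the size. The estimate describes the average effect over the four test ages.

We would conclude that three four-hour sevoflurane anaesthetics in infancy cause a lasting increase in this measure of emotional reactivity in rhesus macaques, with about 50% more self-directed behaviour across assessments from 6 to 48 months.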